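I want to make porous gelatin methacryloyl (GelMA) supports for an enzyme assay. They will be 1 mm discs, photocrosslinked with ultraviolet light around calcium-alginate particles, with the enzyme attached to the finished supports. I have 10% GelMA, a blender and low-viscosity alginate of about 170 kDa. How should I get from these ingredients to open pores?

Best answer. Ultraviolet damage to the enzyme isn't an issue, since you attach it after curing.

Think instead about the route out of a buried pocket. Whenever molecules must travel through dense material, transport can fail although the chemistry works. Calcium dye injected beneath a kidney's capsule, for instance, leaves the collecting ducts almost unlabelled, probably because it never reaches them.

Your dense material is GelMA, and the traveller is alginate heading outward. If it stays, your supposedly open pores may slow the substrate, making the enzyme seem less active.

Citrate is the usual wash, but it only undoes the calcium crosslinks. Chains as long as yours can still be inside two days later, probably restrained by the network. Shorten them first by stirring a covered 20 mg/mL solution at 80 °C for three days, giving about 16 kDa. Dialyse at a 3.5 kDa cutoff and freeze-dry. Redissolve at 20 mg/mL, gel in 13 mg/mL calcium chloride and blend for 30 seconds. Once the discs are cured, leach them for 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline, then rinse.

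This doesn't behave the same way in every lab. Make pilot discs with fluorescein-labelled alginate, including an unheated control, and leach longer if the centres still glow.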